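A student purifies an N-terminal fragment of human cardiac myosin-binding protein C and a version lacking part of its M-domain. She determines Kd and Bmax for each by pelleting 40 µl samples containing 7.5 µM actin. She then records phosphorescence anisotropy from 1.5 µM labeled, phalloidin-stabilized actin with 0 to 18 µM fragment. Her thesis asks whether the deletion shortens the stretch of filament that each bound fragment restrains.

Question 1. Why can't her present data settle the matter?

Answer. She has not measured occupancy in the samples whose motion she recorded. Her constants are apparent values that may change with actin concentration, possibly for just one construct. If the deletion fragment bound half the calculated amount, its fitted reach would be about half the true value, mimicking the very effect she seeks. New protein batches would mislead her equally. Depletion must be accounted for, but overlooking it makes predicted binding in dilute actin too low, so correcting it cannot repair an estimate that is too high.

Question 2. Which experiment does she need most?

Answer. She should cosediment each fragment with 1.5 µM actin over the whole 0 to 18 µM series, duplicating the spectroscopy's label, phalloidin, buffer and temperature. Raising the volume to 200 µl keeps the actin per tube unchanged. These pellets become her only source of v, the number of fragments bound per protomer.

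Plotting her earlier predictions over the new points reveals whether any conclusions need amending. She cannot simply assume a twofold error, because the phenomenon has scant documentation and no known explanation. Wherever a construct's prediction is confirmed, she may use it.

Question 3. How does she get from those measurements to a defensible conclusion?

Answer. From initial anisotropy r0 and final anisotropy r∞, she computes θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. She plots this against v and fits θ(v) = θsat − (θsat − θ0)(1 − v)^n, in which θ0 is the amplitude for actin alone. Cooperativity requires a clear improvement over a linear fit.

The approximate number of protomers restrained, n, addresses her thesis question. She reports it apart from maximal restriction, θ0 − θsat, because the two multiply to give the effect per molecule at low occupancy. Finally, she screens for bundling with turbidity and FRET between separately labeled filaments, using 20 mM MgCl2 as the positive control and remembering that FRET may not detect loose bundles.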